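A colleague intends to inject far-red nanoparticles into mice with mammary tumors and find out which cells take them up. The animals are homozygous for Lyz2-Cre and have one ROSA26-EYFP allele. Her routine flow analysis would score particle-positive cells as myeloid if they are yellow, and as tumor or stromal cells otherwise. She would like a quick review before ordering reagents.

Her scheme could credit myeloid uptake to cancer cells. In one mammary model, this reporter misses about half of tumor monocytes and macrophages, despite marking virtually all alveolar macrophages. In mice also bearing stabilized β-catenin, it misses roughly four fifths of tumor neutrophils, more than in lung. Experience varies among labs, so she should measure YFP within each population in about three of her own tumors, against a Cre-negative tumor. She should order CD45, CD11b, Ly6G, Ly6C and F4/80 antibodies and assign uptake by those markers.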